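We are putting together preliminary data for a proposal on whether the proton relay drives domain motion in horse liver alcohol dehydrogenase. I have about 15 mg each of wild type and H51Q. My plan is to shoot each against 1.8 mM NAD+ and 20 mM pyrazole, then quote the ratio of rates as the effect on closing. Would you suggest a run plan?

Reserve protein for trifluoroethanol, because your ratio would mistake a pyrazole-specific delay for slow closing. H51Q reaches a limiting rate about 30-fold higher with trifluoroethanol. Even 20 mM pyrazole only accelerates binding and does nothing for a first-order step afterward.

Work under nitrogen at 25 °C in 33 mM sodium sulfate and 0.25 mM EDTA, with both proteins at the same pH near 8. First cross 2–20 mM pyrazole with 0.047–1.8 mM NAD+, reading 293 nm at about 11 µM sites. Then cross 4–30 mM trifluoroethanol with varied NAD+ at 2 µM sites, exciting at 290–295 nm and detecting at 320–340 nm.

Fit the traces as an exponential on a sloping line. Use sequential kinetics for the pyrazole limit and ping-pong kinetics for the trifluoroethanol limit. Globally fit both step orders, keeping models whose constants before trapping agree across ligands.

In the proposal, present the slow pyrazole rate as ligand-specific, and quote a model-dependent closing rate from the global trifluoroethanol fit.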